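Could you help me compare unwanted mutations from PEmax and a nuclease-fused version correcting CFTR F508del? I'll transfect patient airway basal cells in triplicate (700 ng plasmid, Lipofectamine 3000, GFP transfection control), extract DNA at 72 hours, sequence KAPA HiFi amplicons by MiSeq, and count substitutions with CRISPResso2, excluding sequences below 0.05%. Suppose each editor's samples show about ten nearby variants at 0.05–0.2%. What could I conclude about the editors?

Amplicon sequencing reports the mutations in your cells together with every error introduced while copying and reading their DNA. KAPA HiFi keeps PCR errors low, but MiSeq substitution errors run at roughly 0.1% per base, varying with sequence context and quality filtering. Damaged template and small subclones in cultured cells add further variants. CRISPResso2 counts differences from the reference without knowing their origin, so a 0.05% cutoff only helps where the background lies below it.

Your variants sit right in that background range. Across an amplicon of a couple of hundred bases, ten substitutions at 0.05–0.2% could easily appear with no editor at all. Triplicates and deeper sequencing won't settle it, because context-dependent errors recur at the same positions.

You therefore couldn't conclude that either editor caused these variants, or that the two are equally accurate, since the background could hide a real difference. You could say only that neither produced an individual nearby substitution above about 0.2% in the bulk population.

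To make the comparison, sequence unedited cells from the same donor and passage in triplicate, with the same PCR and MiSeq run. Your GFP control would serve if it is a separate, editor-free well and you sequence it too. Compare each variant with its own control frequency, and count only reproducible excesses. Report those alongside correction efficiency and indels, where a nuclease editor is most likely to differ from PEmax.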